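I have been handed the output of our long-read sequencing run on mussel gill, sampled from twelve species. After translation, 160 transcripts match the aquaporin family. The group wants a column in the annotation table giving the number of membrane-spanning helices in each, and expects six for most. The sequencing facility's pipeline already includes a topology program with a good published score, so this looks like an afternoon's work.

That score was earned on proteins filtered for redundancy. Mine resemble each other, so one misread helix could repeat down the whole column. A good program can miscount half a family, however familiar the fold.

My first job is therefore to run several different algorithms, through this pipeline, on well-characterized aquaporins from each large subfamily. Borrowing a ranking won't do, because labs get mixed results and the family evidence comes from older tools on GPCRs. My test will show whether the concern applies here.

New transcripts have no curated annotation, so I'll build a consensus. After trimming any targeting peptides, I'll transfer experimental topology from homologs with over 40% identity, over 80% of the query's length and every helix aligned. Each predictor gets its fraction of correct proteins as a weight, and experimental evidence gets about 20. At each residue, a label's share of the total weight becomes a constraint for a topology hidden Markov model.

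Before filling in the column, I'll inspect split votes and every count other than six.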